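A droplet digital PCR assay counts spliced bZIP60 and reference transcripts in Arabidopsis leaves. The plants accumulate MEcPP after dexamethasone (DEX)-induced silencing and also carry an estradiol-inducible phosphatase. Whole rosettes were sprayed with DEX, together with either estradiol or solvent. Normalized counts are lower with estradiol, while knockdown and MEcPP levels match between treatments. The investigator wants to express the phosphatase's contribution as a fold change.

Every plant induced to make phosphatase also received estradiol, which can dampen this marker without an XVE construct, despite unchanged knockdown and MEcPP.

Let S be the stressed normalized count, E estradiol's multiplier, and T the phosphatase's. The treatments yield S and S × E × T, so their ratio is E × T, however precisely droplets are counted. In the silencing-only parent, that ratio is E. Assuming both lines share E, T = (double-line ratio)/(parental ratio).

Thus, run both lines together on DEX, with and without estradiol, before adding unstressed groups. E is poorly characterized and must be measured locally.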